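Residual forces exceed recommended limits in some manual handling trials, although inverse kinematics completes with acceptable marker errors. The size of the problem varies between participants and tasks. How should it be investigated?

Suspect the external loads first, since good marker fit says nothing about forces. Plot residuals against time for good and bad trials, alongside video.

- If they rise while the object is held, check its mass, force direction and pickup timing. A vertical residual matching its weight means it is missing or counted twice.
- If they spike at pickup or placement, the modelled hands may carry weight still on the surface, inflating spinal peaks. Evidence is mixed, so check against measured hand forces before trusting those peaks.
- If they jump with steps or leaning, look for feet off the plates, misassigned plates or unmeasured support. Exclude those intervals or calculate top-down.
- If an offset persists in quiet standing, correct model mass or plate zeroing.
- If they grow with speed, check synchronisation and filter markers and forces identically, around 6 Hz.

Only then adjust segment masses or try residual reduction, which can disguise load errors. For remaining trials, check whether excluding them changes your conclusions.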